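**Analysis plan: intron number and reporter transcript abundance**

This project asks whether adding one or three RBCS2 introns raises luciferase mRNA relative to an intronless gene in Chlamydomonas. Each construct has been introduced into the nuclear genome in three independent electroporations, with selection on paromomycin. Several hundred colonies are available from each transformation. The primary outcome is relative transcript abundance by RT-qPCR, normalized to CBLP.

We will first measure background-corrected luciferase per unit chlorophyll fluorescence in 160 random colonies per transformation. Expressing fractions vary from below 5% to around 80%, and the frequent excess of silent clones can conceal mRNA differences in pools whose luminescence clearly differs.

If few express, RNA will come from the five highest retested clones of every transformation. Fold changes will be labeled as top-expresser comparisons, with expressing fractions and unselected pool activity tabulated separately. Because the evidence is sparse and inconsistent across laboratories, we will test whether mRNA and activity agree within cultures.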